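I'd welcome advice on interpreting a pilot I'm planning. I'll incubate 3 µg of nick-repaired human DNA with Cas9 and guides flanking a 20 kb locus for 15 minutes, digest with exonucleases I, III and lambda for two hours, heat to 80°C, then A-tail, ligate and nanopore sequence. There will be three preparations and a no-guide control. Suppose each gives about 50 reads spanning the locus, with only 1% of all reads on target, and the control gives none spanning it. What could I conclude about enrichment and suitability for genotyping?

Although 1% sounds low, a 20 kb locus makes up only about 0.00065% of a 3.1 Gb genome. If target and background reads have similar lengths, 1% represents roughly 1,500-fold enrichment. Calculate the final figure from aligned bases, since shorter background reads would make it higher. Obtaining spanning reads in all three preparations and none without guides supports reproducible, guide-dependent recovery, as expected when bound Cas9 shields the fragment ends from exonucleases.

For genotyping, depth at the locus matters more than the on-target percentage. Fifty spanning reads give about 25 per allele at a diploid locus, and without PCR they represent original molecules. That is generally enough to call and phase single-nucleotide variants and identify structural variants within the fragment, although small indels in long homopolymers will be less certain and rare mosaic variants would need more depth.

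You could conclude that the method gives strong, reproducible enrichment, on the order of a thousandfold, with enough full-length coverage for ordinary germline genotyping of this locus.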